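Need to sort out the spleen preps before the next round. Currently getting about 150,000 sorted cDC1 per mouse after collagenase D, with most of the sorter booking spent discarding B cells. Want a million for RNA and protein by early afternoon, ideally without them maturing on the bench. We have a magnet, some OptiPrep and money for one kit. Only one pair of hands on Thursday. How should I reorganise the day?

Buy a negative-selection mouse pan-DC kit and pool ten spleens. Seven would barely reach a million at your current yield, and enrichment loses some.

- On Wednesday, prepare buffers, tubes and antibody mix, and check the kit covers about a billion cells.
- Harvest at 7:30, then mince and digest together in 1 mg/ml collagenase D plus DNase I for 25 minutes at 37°C.
- By 9:30, filter and enrich. Keep everything cold with 2 mM EDTA to limit maturation and clumping.
- Stain at 10:30 and sort at 11:30, using a 100 µm nozzle and chilled collection tubes.
- Split and lyse immediately, aiming for 13:30.

Skip OptiPrep unless kit capacity is limiting, since it adds nearly an hour. For later rounds, Flt3L expansion saves mice but can alter cDC1 phenotype.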